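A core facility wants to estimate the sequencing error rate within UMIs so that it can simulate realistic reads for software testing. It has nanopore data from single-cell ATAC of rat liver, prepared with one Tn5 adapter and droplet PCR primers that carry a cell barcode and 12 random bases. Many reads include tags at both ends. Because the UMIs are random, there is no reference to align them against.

The reads supply their own reference. One adapter gives each strand complementary ends, which probably pair so that the 3′ end copies the strand's own tag. Most dual-tag reads, roughly 80% on present limited evidence, therefore report one UMI twice. Assuming independent ends would overlook these normal products, while assuming that every pair is a copy would count second-primer UMIs as errors.

To separate the classes, reverse-complement one tag, reconcile the cell barcodes and calculate UMI edit distances. Call a pair matched below a cutoff that few pairs shuffled within cells pass, and confirm that matches far exceed that background.

Now let q be the fraction of matched pairs that agree exactly. With independent errors at rate e, two copies of length L are both read correctly with probability (1−e)^(2L). Setting this equal to q gives

e ≈ 1 − q^(1/(2L)).

For example, q = 0.62 with L = 12 would imply about 2% error. Shared errors or a tight cutoff will bias this downward. Simulate both classes in their measured proportions, then add errors to each end.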